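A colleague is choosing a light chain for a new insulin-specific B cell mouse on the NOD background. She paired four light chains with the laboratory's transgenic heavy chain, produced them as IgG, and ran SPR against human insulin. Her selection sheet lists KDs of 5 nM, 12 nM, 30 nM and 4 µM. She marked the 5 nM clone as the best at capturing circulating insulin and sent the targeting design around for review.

The sheet justifies giving the micromolar clone low priority, but it leaves the other three unresolved. An antibody that looks somewhat weaker as soluble IgG can hold antigen much longer as a B cell receptor, even at the same receptor density. The choice should rest on binding measured on B cells, as follows.

1. Transduce each light chain into IL-7-cultured marrow from RAG-deficient mice carrying the heavy-chain transgene. Include a light chain that gives a nonbinding receptor.
2. Stain surface immunoglobulin with a Fab, which avoids crosslinking, and apply the same narrow gate to every sample.
3. Titrate singly biotinylated insulin from 0.1 nM to 10 µM. Include mouse insulin, and bear in mind that insulin self-associates at micromolar concentrations.
4. Repeat with unlabeled insulin, detecting it with a noncompeting antibody after quick washes of identical duration. Subtract background and express each signal as a fraction of that clone's saturated signal.
5. Load labeled insulin, add excess unlabeled insulin, and sample over time. Fit signal = background + amplitude × exp(−koff × t), and calculate the half-life as 0.693/koff.
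6. Select the clone with the highest occupancy near physiological insulin levels, with half-life as support, whatever its SPR rank.

To check the choice, she should preload cells with low-nanomolar biotinylated insulin, add avidin, and record calcium, with anti-IgM as the positive control. Responses to high doses of soluble insulin are unsuitable for ranking because they can favor a receptor that releases antigen faster. Before ordering the mouse, she should transfer cells into NOD hosts and, about a week later, stain spleen and pancreatic lymph node cells for bound endogenous insulin.

Her favorite may still win. Reversals rest on little evidence, their cause is unknown, and membrane expression does not always strengthen binding. These assays will settle the matter for her clones.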